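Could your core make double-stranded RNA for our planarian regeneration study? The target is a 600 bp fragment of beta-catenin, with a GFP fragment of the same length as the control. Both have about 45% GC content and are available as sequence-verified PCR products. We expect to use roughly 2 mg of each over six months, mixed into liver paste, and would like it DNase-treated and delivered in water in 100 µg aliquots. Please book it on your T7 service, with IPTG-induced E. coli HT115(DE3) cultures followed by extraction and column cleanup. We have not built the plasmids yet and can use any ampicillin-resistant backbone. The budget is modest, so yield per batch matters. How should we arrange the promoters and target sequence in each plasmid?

The request is for two 600 bp duplexes of ordinary base composition, at 2 mg each, made in HT115(DE3). That host supplies inducible T7 polymerase and lacks RNase III, so long duplexes can accumulate. The standard arrangement is a single insert between two inward-facing T7 promoters, which suits the existing PCR products.

If correctly built plasmids of that kind gave disappointing yields, I would first suspect transcription running beyond the insert. In a basic L4440 backbone there are no T7 terminators, so the polymerase continues into the vector, spending resources on unwanted RNA and producing a mixture of lengths. That is likely enough to design against, particularly since total absorbance would make such a preparation look better than it was. A terminator beyond each end should reduce the problem at almost no cost.

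Collisions between opposing polymerases seem less worrying, because a high-copy plasmid offers many templates and both strands can accumulate and pair in the same cell. A hairpin would guarantee equal amounts of each strand, but a 600 bp inverted repeat is harder to clone and maintain. Twenty aliquots of each product do not justify that trouble, since a few litres of culture should plausibly cover the order.

Neither fragment needs to be translated, so protein toxicity is unlikely without a ribosome binding site. Water is acceptable for frozen aliquots, provided the duplex is not heated in it. DNase and a column will leave bacterial RNA behind, however. This should be tolerable in liver paste with a matched GFP control, but it could inflate the apparent dose.

I would build both plasmids in the same high-copy, ampicillin-resistant backbone, with one copy of the fragment between convergent T7 promoters and a T7 terminator just outside each promoter, oriented to stop the polymerase arriving from across the insert. I am confident in that layout, though less sure of the yield per litre. Before scaling up, I would run one small induction of each and quantify the nuclease-resistant duplex band against a gel standard, using that figure to set the culture volume and the 100 µg aliquots.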